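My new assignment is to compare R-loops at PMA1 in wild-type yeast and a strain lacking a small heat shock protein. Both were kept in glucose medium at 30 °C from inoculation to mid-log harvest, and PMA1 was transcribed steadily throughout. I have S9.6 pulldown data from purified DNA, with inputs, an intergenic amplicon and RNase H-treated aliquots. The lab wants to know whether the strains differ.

Signal in this assay comes from hybrids that persist through extraction and then bind the antibody. That can mislead for genes switched on minutes before harvest, whose hybrids may be too unstable, and there I would crosslink cells and immunoprecipitate tagged RNase H1. These cultures underwent no shift, however, and PMA1 was continuously active, so ordinary DRIP fits. I will calculate percent input, confirm that the signal exceeds intergenic background and drops with RNase H treatment, and compare the strains across biological replicates.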